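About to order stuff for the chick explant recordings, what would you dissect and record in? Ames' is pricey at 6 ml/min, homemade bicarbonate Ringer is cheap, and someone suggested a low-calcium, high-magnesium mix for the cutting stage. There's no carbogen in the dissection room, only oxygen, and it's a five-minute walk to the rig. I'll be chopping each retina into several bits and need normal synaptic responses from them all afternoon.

I'd dissect in high-magnesium HEPES saline and record in homemade Ringer.

1. For recording, use (in mM) 120 NaCl, 3 KCl, 25 NaHCO₃, 2 CaCl₂, 2 MgCl₂, 20 glucose and 0.5 fresh glutamine, with carbogen at 30 to 32 °C. Make three litres.
2. For cutting and carrying, replace the bicarbonate with 10 HEPES and 15 extra NaCl, use 0.5 calcium and 8 magnesium, and adjust to pH 7.4. Gas with oxygen, which would turn bicarbonate Ringer alkaline. The magnesium suppresses spreading depression, a wave of depolarisation that cutting readily triggers in chick. Corners can still set it off, so cut rounded pieces from areas that have never folded.
3. At the rig, hold the pieces in carbogenated Ringer, dark and at room temperature. Allow each 30 minutes of perfusion before recording.

Buy a little powdered Ames' too. If late pieces fade, use it for holding, which takes very little.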